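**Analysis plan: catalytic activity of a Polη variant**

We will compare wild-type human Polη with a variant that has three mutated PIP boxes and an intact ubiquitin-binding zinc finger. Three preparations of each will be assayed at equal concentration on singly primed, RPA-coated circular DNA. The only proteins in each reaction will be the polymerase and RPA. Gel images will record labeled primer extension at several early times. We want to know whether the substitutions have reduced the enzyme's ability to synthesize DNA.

We will calculate the fraction of primers extended beyond a fixed length, fit its initial slope against time, and report the variant-to-wild-type ratio with its uncertainty across preparations.

Low extension can mislead when RFC loads PCNA or monoubiquitinated PCNA, since either inhibits this variant, apparently by obstructing the primer end. Our reactions contain neither clamp nor loader, so the direct comparison is valid. A ratio near one will indicate preserved activity. A reproducibly lower ratio will be read as reduced basal activity, once protein concentrations have been confirmed.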